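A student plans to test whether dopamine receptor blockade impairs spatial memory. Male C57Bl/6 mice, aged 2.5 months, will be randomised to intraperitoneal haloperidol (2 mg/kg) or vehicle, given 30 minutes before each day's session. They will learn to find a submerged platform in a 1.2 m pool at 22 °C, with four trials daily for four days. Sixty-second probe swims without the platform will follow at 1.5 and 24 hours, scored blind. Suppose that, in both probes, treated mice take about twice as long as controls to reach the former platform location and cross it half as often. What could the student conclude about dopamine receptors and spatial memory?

Consider what the mouse experiences. Thirty minutes after 2 mg/kg haloperidol, most of its striatal D2 receptors are blocked, at a dose that commonly causes catalepsy. Immersion may rouse it, but it will probably swim slowly, float and struggle to mount the platform. Longer trials at 22 °C also chill it. It repeats this for four days, getting poorer practice than the controls.

At the 1.5-hour probe it is still heavily drugged. Halving its swimming speed would double its latency and halve its crossings with memory intact, and that much slowing is quite plausible at this dose. By 24 hours it should move better, but residual effects are possible, and it cannot recall a location it had little opportunity to learn. That probe therefore doesn't rescue the interpretation.

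Your student could conclude that haloperidol impairs water maze performance, but not that dopamine receptors are needed for spatial memory. I would check speed, floating, path efficiency and quadrant preference, and add visible-platform trials under the drug. A better test would use a much lower dose shown to spare swimming, or inject after training and probe after washout to examine consolidation.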